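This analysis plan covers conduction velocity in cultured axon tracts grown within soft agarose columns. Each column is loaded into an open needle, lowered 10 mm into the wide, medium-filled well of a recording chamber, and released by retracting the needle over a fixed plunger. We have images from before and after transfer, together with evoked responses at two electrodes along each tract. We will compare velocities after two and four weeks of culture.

Transfer will use the open needle as planned. Lengthwise compaction is a concern when a needle advances through tissue, which can enter the bore and load the graft. This needle passes only through freely displaced medium, so no breakaway tip cover is needed.

Velocity will be calculated as the distance along the tract between electrodes divided by the difference in response latency. We will average repeated responses within each column and compare ages with culture batch as a blocking factor. Images will be screened for ordinary handling damage by someone blinded to age.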